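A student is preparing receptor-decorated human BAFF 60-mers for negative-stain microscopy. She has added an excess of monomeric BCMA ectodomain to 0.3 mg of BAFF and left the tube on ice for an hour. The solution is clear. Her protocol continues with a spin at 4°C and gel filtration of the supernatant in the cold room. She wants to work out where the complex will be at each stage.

A brief spin removes insoluble material, so the fraction to keep follows from solubility. With bivalent atacicept, BAFF 60-mer comes out of solution on ice, and the pellet must be warmed and chromatographed at room temperature.

Here each receptor has one binding site and cannot join two particles. The decorated 60-mers should therefore remain separate, as the clear, chilled solution suggests. Separate particles are too small to sediment in a short clarifying spin. She should spin cold, load the supernatant and collect the complex ahead of free BCMA, just as planned.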